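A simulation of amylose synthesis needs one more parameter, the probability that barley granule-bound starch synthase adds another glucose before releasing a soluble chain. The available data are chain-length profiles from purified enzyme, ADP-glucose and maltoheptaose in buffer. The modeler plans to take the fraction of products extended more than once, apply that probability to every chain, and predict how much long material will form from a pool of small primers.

First collect profiles from an acceptor of eight or more units alongside maltotriose, because this enzyme apparently turns processive near eight.

To see why seven misleads, let released products react r times faster than their precursor. While conversion rises to a small x, their abundance averages x/2, so about rx/2 are extended again. With r near three, rebinding masquerades as retention.

Therefore compare both profiles with dc(n)/dt = k(n−1)c(n−1) − k(n)c(n), using concentrations c and measured subsaturating rates k. Estimate each acceptor's probability by extrapolating its multiply extended fraction to zero conversion, which also checks the tentative threshold.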